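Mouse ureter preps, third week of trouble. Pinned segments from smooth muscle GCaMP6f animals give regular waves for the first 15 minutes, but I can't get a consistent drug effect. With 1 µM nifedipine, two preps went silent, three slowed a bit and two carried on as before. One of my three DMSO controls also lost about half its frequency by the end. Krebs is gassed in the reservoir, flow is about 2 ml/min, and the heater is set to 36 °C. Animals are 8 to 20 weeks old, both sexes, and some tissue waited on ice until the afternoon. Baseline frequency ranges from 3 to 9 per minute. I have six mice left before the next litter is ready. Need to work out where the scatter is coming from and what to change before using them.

My best bet is uneven nifedipine exposure on top of rundown, since 1 µM should largely silence ureter. Make it fresh, protect reservoir and tubing from light, and allow 20 minutes after it reaches the bath. Blue excitation may degrade it too, so image in short bursts, which also limits photodamage.

The fading control suggests unstable conditions. Measure temperature and pH beside the tissue, because slow flow loses heat and gas, and try 4 to 5 ml/min. Use fresh tissue from the same region, as proximal segments beat faster.

Spend one mouse on vehicle-only runs until frequency holds for an hour. For the other five, give one ureter drug and the other DMSO, alternating order and normalising to a stable baseline. If waves still wander, pace electrically and measure amplitude.

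Waves that survive fresh nifedipine might use Cav1.3, a less sensitive L-type channel, though that's uncertain in ureter. Compare concentration series of isradipine, which can also block T-type channels, and the T-type blocker TTA-A2.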